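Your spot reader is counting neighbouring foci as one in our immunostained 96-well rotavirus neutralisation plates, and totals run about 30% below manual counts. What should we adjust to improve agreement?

I'd start with the setting that splits touching objects, usually called spot separation, watershed or declumping. The exact name and scale depend on the reader and software version. Increase the splitting in small steps on saved images, and reduce the minimum distance between centres to roughly the radius of a typical focus. Stop when single foci begin to be cut in two.

If that isn't enough, reduce smoothing and make the intensity threshold stricter, so pale staining no longer bridges neighbours. Then check the size limits, because merged objects above the maximum may be discarded altogether. The count overlay tells these apart quickly: one outline around two dark centres needs more splitting, outlines spreading into background need a stricter threshold, and unmarked clumps point to the size limit.

Tune on about 20 to 30 wells covering sparse to crowded, plus uninfected controls, and plot automated against manual counts. A shortfall that grows with density indicates crowding, while a steady 30% suggests you are also missing faint or small foci. Check the final settings on a separate plate, aiming for agreement within about 10%, or as close as two people get, then lock them for the study.

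If the foci are hard to separate even by eye, change the assay. Reduce the inoculum to give roughly 100 to 200 foci in virus control wells, or fewer if they are large. Fix at about 14 to 16 hours and omit trypsin from the maintenance medium to limit secondary spread, while still activating the inoculum as usual. Shorter substrate development also keeps enzymatically stained spots compact.

Avoid applying a flat 30% correction. Merging affects crowded virus controls more than partly neutralised wells, so it tends to underestimate neutralisation and lower your titres. Reanalyse existing images with the new settings, counting manually where necessary, and confirm that your reference serum gives matching titres by both methods.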